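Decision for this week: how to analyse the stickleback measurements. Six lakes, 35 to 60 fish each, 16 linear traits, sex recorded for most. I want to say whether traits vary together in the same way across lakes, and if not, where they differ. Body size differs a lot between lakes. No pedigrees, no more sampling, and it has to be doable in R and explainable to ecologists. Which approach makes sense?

I'd compare size-corrected phenotypic covariance (P) matrices, using random skewers for overall similarity and trait-pair differences to show where lakes diverge.

1. Log-transform the traits and check for outliers.
2. Within each lake, regress each trait on log standard length and sex, and keep the residuals. Code missing sex as unknown, then check that dropping those fish changes little. Report differing allometric slopes separately.
3. Calculate each lake's covariance matrix and compare them with RandomSkewers in evolqg. For ecologists, this asks whether populations would respond similarly to the same selection, if P resembles the genetic matrix.
4. Shuffle whole fish's residuals among lakes 9,999 times to test whether similarity is lower than expected, with Holm correction for the 15 pairs. The default significance test only asks whether matrices are more alike than random.
5. Plot each lake's correlations minus the pooled correlations as heatmaps, and compare trait variances, with bootstrap intervals.

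Use Krzanowski's comparison of the first three or four PCs instead if you mainly care about shared major axes. Matching individual PCs can miss shared ones, because each lake's PCA absorbs its own noise. To identify them, fit all lakes jointly with some components forced to have identical loadings and see whether much fit is lost, though this takes custom code. I'd skip the Flury hierarchy, whose verdict depends heavily on sample size.

With 35 to 60 fish you'll only detect fairly large differences, so trust patterns across related traits over single correlations, and don't read nonsignificance as equality.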